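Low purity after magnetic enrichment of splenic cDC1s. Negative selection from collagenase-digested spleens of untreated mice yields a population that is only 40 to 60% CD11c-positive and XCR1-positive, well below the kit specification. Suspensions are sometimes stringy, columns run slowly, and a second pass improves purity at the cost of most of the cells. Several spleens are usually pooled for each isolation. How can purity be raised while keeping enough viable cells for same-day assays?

The likeliest problem is DNA from dying cells, which creates clumps, slows the column and interferes with separation. Overloading probably adds to it. Because cDC1s make up well under 1% of splenocytes, even slight carryover ruins purity, so I would improve the suspension and aim for one good pass.

1. Digest gently. Mince each spleen in 2 to 3 ml of medium containing 1 mg/ml collagenase D and 50 to 100 µg/ml DNase I, and incubate for 25 to 30 minutes at 37°C. Keep EDTA out at this stage, because both enzymes need divalent cations.
2. Add EDTA to 10 mM for the last five minutes to release dendritic cells from T cells. Strain at 70 µm, then work cold in degassed PBS with 0.5% BSA and 2 mM EDTA, or the kit's buffer. Skip red cell lysis unless the kit requires it.
3. If viability is below about 85%, or the suspension remains stringy, repeat the DNase treatment in EDTA-free medium and remove dead cells. A Nycodenz or OptiPrep gradient does this while also enriching dendritic cells.
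4. Count the whole suspension and scale antibody and beads to it, since a spleen gives roughly 100 million cells. Split pools across columns, staying well below the labelled-cell capacity, because nearly everything is retained in negative selection. Filter at 30 µm just before loading.

To find the cause quickly, run one spleen beside your usual pool and stain for viability, CD11c, MHC II, XCR1, CD11b, CD3 and CD19. Lymphocyte contamination suggests overloading or insufficient labelling. Mostly cDC2s suggests a cocktail problem, so check that the kit is specific for cDC1s. Calculate purity on live singlets.

If you need more than 90% purity, enrich once and sort with a 100 µm nozzle into cold complete medium. Expect around 50,000 to 150,000 cDC1s per spleen, and use them promptly. Flt3L treatment greatly increases yield, provided expanded cells suit your question.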